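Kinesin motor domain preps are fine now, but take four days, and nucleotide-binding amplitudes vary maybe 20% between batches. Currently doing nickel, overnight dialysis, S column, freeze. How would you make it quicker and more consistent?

I'd drop the dialysis and run both columns in one day. The overnight step is your likeliest source of variation, because motor domains slowly lose activity in low salt, especially if nucleotide runs short.

Keep 2 mM MgCl2, 0.5 mM TCEP and 50 µM ATP or ADP in every buffer. Wash the nickel column in 300 mM NaCl with 20 to 30 mM imidazole, then elute in about 100 mM NaCl with 250 mM pH-adjusted imidazole. Dilute the pool into 25 mM PIPES, pH 6.8, until the conductivity matches your usual S load, and load immediately. If it clouds or binds poorly, use a desalting column instead. Elute with your existing gradient, pool by a fixed rule such as half peak height, add 10 to 20% sucrose and snap-freeze single-use aliquots. Growing one large culture and freezing it as several pellets makes each prep a single day and removes expression differences too.

Some of that 20% may be in the measurement. Bound and free nucleotide inflate A280, so use Bradford against the same standard each time. If you're using mant nucleotides, leftover unlabelled nucleotide also competes and reduces the amplitude. Spin each thawed aliquot and desalt it into nucleotide-free buffer with magnesium just before use, remembering that it still carries about one ADP per head.

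To find out which problem you have, treat your best and worst batches that way and measure them on the same day with the same mant stock. If they converge, it was concentration, carryover or instrument drift. If they don't, the active fraction differs, and the faster prep should help. Keep aliquots of the good batch as a reference for future runs.

If the spread persists, add gel filtration to remove aggregates, or bind the motor to microtubules with AMP-PNP, pellet, and release with ATP and salt. That costs half a day and some yield, but selects for working heads.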